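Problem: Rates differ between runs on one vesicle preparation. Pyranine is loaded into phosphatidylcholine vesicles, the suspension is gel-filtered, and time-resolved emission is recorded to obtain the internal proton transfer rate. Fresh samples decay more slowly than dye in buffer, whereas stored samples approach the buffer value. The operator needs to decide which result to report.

Likely explanation: The slower result is probably the valid one. Encapsulation in POPC can roughly halve the rate, apparently because dye interacts with the abundant inner-leaflet lipid. A wide lumen does not guarantee bulk behavior. Dye that escapes during storage adds a fast signal that conceals the slowdown.

Remedy: Filter the stored sample again and measure promptly, exciting near 400 nm and detecting at 440–470 nm. Fit the early decay with the instrument response included, starting at 5 ns⁻¹ with bounds of 2 and 12 ns⁻¹. Handle the recombination tail separately.

Verification: At matched buffer and pH, free dye and unfiltered vesicles should both be fast, around 9 ns⁻¹. If refiltering restores the slow decay, external dye caused the drift. Report the freshly filtered result as an effective rate.

Limits: The size of the slowdown is not well established across buffers and lipids, and its cause is unconfirmed. Check anisotropy and the dependence on loading and salt. For interfacial proton transfer, use a lipid-tethered probe, because slowed lumenal dye is no substitute.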